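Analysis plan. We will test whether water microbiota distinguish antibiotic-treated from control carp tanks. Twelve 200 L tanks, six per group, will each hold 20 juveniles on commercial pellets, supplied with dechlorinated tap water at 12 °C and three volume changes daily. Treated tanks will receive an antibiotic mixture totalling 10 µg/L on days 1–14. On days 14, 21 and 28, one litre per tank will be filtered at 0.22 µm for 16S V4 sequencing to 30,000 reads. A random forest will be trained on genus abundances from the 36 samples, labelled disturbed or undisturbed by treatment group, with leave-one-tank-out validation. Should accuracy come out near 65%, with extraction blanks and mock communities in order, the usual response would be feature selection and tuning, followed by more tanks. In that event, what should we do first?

Feature selection and tuning help when the labels mark a real difference that the model is struggling to find. Our labels record what we added to a tank, so before improving the classifier we need to ask whether the samples called disturbed really were.

We can set aside the usual technical suspects. Holding out whole tanks prevents leakage between repeated samples, good blanks and mocks argue against processing faults, and 30,000 reads should capture shifts in reasonably common genera. Twelve tanks do make 65% imprecise and possibly just chance, but adding tanks only helps if there is an effect to detect.

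The expectation of lasting antibiotic disturbance comes mainly from therapeutic doses acting on dense, resident gut communities. We have 10 µg/L in total, below typical inhibitory concentrations for most drugs and bacteria, in cold water where growth is slow. We are also sampling water replaced three times daily. By day 21 it has been through 21 volume changes since dosing ended, so any lasting signal must be resupplied by fish or biofilms. That is possible, but two thirds of our treated samples come from after withdrawal and may resemble controls. Even perfect classification on day 14, with guessing afterwards, would give about 24 correct out of 36, or 67%. A weak effect throughout could give a similar score, and tuning on so few tanks could simply fit noise.

So we should first test the labels with the data already in hand, comparing treated and control community composition separately on each day, with the tank as the unit and day 14 as the primary permutation test. Separation on day 14 that then fades would point to recovery and call for a model specific to exposure. No clear separation even then would leave disturbance unestablished, making dose and sample type the things to revisit. We can be confident that this check comes before tuning or more tanks, although mislabelling remains a risk until we see it.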